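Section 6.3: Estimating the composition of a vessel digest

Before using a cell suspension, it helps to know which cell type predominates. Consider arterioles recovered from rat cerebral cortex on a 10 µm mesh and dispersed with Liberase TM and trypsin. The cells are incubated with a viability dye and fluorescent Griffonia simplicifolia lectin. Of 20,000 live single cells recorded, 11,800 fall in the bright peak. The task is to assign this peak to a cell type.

Assign the peak, 59% of cells, provisionally to vascular smooth muscle. Although this lectin is a familiar endothelial marker in mouse brain, it binds smooth muscle in such rat digests, while CD31-positive endothelium remains unlabelled. Calling the peak endothelial would therefore misidentify most of the sample. The evidence is limited and laboratories differ, so verify the pattern by staining one tube with both lectin-FITC and anti-CD31-PE. Each should mark its own population. If many cells carry both, lectin binding cannot establish identity. In either case, measure endothelium with CD31.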